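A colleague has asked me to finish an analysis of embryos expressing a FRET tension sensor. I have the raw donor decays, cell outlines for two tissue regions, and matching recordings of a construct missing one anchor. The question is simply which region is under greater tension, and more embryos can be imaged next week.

My instinct is to call the anchorless construct zero and subtract. Usually it does have more FRET and a shorter lifetime, embryos included. But the sign flips for two mouse nuclear envelope sensors, and with so little evidence I can't predict which kind I have.

Today I'll redo the fits. Any fast component is likely to be tissue autofluorescence, which would drag an average down. I'll estimate its lifetime from all the photons in a field, freeze it and the instrument response, and fit each cell's two amplitudes and signal lifetime. Only that lifetime goes forward, with background-heavy tails cut consistently.

Then I'll compare construct means, check that both proteins sit in the same place, and see whether the control is flat across regions.

Next week I need donor-only embryos, which should read longest, plus stretch and Rho-kinase inhibition against vehicle. Inhibition should shorten the sensor's lifetime. If it does, even a reversed control leaves me able to compare regions within the sensor, embryo by embryo.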